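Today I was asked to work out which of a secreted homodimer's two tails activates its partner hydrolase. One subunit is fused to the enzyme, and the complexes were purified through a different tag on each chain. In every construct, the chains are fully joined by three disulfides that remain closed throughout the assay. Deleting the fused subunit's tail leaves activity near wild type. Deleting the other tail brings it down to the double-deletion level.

I will compare the single deletions directly, using initial rates at matched enzyme concentrations. For each, the fraction of tail-dependent activity retained is (mutant − double deletion)/(wild type − double deletion), with uncertainty taken from independent preparations.

Is there any reason to distrust the active mutant? There would be if its chains could part after purification. In a noncovalent dimer, losing a contact with the partner can release the unfused subunit, which then forms wild-type dimers that may cover for the deletion. Here, though, the chains of every construct stay covalently joined for the whole measurement. No subunit can leave to find a new mate, so I have no need to investigate that kind of rescue.

The ordinary reading holds. The fused subunit's tail is dispensable for activation under these conditions, and the other subunit's tail supplies the stimulation. I will confirm that the progress curves are linear, subtract the substrate blank, plot the four rates with their errors, and write up that assignment.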